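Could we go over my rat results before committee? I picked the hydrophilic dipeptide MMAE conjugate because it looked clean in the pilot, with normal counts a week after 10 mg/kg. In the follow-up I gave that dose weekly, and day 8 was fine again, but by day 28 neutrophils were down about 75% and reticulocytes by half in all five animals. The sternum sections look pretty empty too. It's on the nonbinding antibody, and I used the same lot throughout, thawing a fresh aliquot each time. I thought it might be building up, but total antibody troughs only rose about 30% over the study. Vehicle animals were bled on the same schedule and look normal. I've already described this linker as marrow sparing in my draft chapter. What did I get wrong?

Most likely you read too much into day 7. Hydrophilic linkers tend to cause less acute toxicity, but cleavage by neutrophil proteases may release MMAE and injure marrow cumulatively, without antibody accumulation. That best fits your late suppression, though the mechanism is unsettled, so test your conjugate against neutrophil elastase and proteinase 3. Rat counts can also dip and rebound within a week.

Nonspecific uptake or plasma cleavage comes next, then free drug in the stock. Check an aliquot by SEC and LC-MS, and measure conjugated and free MMAE in saved plasma, since total antibody misses payload loss.

Then compare four weekly doses with three-weekly dosing, alongside a matched vedotin control and an equally hydrophilic, protease-resistant linker. Count on days 3, 5, 7, 14, 22 and 28, examine marrow, and include recovery animals.

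For committee, replace "marrow sparing" with "counts were normal seven days after one dose, but weekly dosing caused marked myelosuppression." Relative sparing remains possible, but needs the vedotin comparator.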